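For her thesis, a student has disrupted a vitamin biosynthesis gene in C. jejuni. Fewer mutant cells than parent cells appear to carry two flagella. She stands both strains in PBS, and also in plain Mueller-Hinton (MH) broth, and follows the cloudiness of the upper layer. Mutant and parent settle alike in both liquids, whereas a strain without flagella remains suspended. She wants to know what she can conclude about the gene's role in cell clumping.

Question 1. Do two agreeing media and a working control establish that the mutant agglutinates normally?

Answer. They do not. PBS and plain broth can both miss a partial defect, so their agreement offers little reassurance. The control demonstrates that cells with no flagella can be recognized, but her mutant still has some. She can say only that she detected no difference in those two liquids.

Question 2. What should she change, and how should she run the experiment?

Answer. The key change is to add 0.002% Tween-20 to the MH broth and judge the outcome at 24 hours. She should wash overnight growth off MH agar with MH broth, using the parent, the aflagellate strain and, to allow for phase variation, ideally three separately derived mutants. Each goes into three glass tubes at an OD600 of 1.0, with 10 µL of 1% Tween-20 in a total of 5 mL.

She reads the top 1 mL at once, blanking with the detergent broth, and lets the other 4 mL rest in room air at room temperature. She carefully takes another 1 mL from the top at 24 hours and at 48 hours. Each score is 100 × (initial OD − later OD) / initial OD. A partial defect gives a score below the parent's and above the control's, though the mutant may draw level on the second day.

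Question 3. What would make her conclusion trustworthy?

Answer. The recipe has not been widely tested, so she should check it against her original two media in the same run. If mutant and parent both clear by 24 hours, she needs additional tubes for earlier sampling. Having settled on conditions, she should repeat with new cultures and disclose every medium, including those showing no difference. Finally, she should complement the mutation, count flagella by electron microscopy and measure swimming in 0.4% MH agar.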